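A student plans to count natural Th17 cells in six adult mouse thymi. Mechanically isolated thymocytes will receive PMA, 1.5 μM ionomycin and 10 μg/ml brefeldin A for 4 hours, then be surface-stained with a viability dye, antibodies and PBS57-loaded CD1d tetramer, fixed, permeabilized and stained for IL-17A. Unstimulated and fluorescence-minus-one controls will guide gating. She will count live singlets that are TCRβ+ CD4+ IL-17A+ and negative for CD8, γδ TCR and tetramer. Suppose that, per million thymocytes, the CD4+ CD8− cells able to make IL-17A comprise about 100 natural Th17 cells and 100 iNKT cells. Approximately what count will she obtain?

PMA and ionomycin bypass the T cell receptor and trigger cytokine production in cells already programmed for it, while brefeldin A keeps the cytokine inside. Four hours is too short for new Th17 differentiation or appreciable division, so the stain reveals existing IL-17A producers. Both natural Th17 cells and the iNKT cells will respond, and both are TCRβ+ CD4+ CD8−. The tetramer separates them, because PBS57-loaded CD1d binds the semi-invariant iNKT receptor but not the peptide-specific receptors of natural Th17 cells.

Could enough iNKT cells escape labelling to inflate the count? With the two populations equal in size, each 1% that escapes adds about one cell per million, so doubling the result would require nearly complete failure of the stain. Stimulation can lower surface receptor levels somewhat, but this tetramer binds with high avidity, and iNKT cells normally remain distinguishable after a short PMA and ionomycin treatment. She also stains before fixation, while the receptor is intact. Even if a tenth escaped, the count would rise only to about 110, comparable to the sampling error on 100 events.

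She should therefore obtain roughly 100 natural Th17 cells per million thymocytes, or about 0.01%, with some variation among the six mice. The other 100 IL-17A producers will fall almost entirely in the tetramer-positive gate and be excluded.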